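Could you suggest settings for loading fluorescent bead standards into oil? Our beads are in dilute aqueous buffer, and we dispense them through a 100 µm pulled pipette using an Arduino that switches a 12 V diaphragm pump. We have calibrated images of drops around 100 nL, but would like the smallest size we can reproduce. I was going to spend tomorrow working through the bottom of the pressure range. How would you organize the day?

Spend the morning at the very top of the range, and shrink the drops through timing. Your pump needs a moment to build enough pressure to push the meniscus out. That is the likely reason low settings fire unpredictably on short pulses. By the time you have lengthened the pulse enough to cure this, you can expect about double the volume available at maximum pressure.

Program 10 ms and use the pipette as it is, with no added flow resistance. Collect five shots, then try 8, 6 and 5 ms, continuing in small steps if they still work. Turn each imaged diameter into a volume with πd³/6, and count failures too. Your setting is the last one before failures begin or variability climbs steeply. Ease the pressure down if you see a jet.

In the afternoon, repeat that setting on new drops of the actual bead suspension. I would hope for about 25 nL, with a standard deviation around 15%. There is little evidence on how well those values transfer between pumps, so label the standards from your own images.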